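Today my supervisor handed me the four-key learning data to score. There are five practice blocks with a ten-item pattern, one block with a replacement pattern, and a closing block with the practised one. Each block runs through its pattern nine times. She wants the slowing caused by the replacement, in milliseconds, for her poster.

Nine passes is plenty of time to adjust, since expectations start moving within two or three. Settling back takes similarly long, so the closing block could inflate my baseline. Both would make a block-level difference too small.

I will plot correct-response medians pass by pass. Her headline number will be the first two replacement passes minus the last two practice passes. Speeding within the replacement block, corrected for ordinary drift, and recovery afterwards get separate scores. Two passes is only a provisional choice, so I will show her the curve and the whole-block figure too.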